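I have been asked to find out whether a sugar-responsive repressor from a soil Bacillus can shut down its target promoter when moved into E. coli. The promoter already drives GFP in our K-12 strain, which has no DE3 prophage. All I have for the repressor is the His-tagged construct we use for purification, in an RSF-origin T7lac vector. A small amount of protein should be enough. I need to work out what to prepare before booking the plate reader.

Writing this plasmid off because the host lacks T7 polymerase could cost me a needless week of subcloning. High-copy T7lac vectors can give modest, IPTG-adjustable expression in such hosts. I will transform it as it is, grow cultures with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and immunoblot equal total protein at OD600 0.6. The blot will set my dose, which an empty-vector control also gets. Even uninduced cells may contain repressor. The evidence for this approach is narrow, so I will subclone if the band is absent or ignores IPTG.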